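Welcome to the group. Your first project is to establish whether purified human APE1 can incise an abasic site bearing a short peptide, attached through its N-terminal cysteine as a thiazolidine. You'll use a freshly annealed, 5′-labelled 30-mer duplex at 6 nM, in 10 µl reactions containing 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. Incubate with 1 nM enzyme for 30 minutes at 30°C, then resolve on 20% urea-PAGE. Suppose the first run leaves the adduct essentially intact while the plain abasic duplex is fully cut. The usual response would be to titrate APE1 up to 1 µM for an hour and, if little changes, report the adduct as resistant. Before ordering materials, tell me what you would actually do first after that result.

Complete cleavage of the plain duplex shows that the enzyme is active, but says little about how much slower the adduct is, because that control may have finished within the first minute. Failed annealing is unlikely with fresh duplex and a working control. Reversal of the thiazolidine, perhaps encouraged by DTT, would regenerate a cleavable abasic site, so it cannot explain an intact band.

More enzyme would reveal a slow reaction, but only under the same solution conditions, and this buffer is suited to ordinary abasic sites. The thiazolidine replaces the cyclic sugar with an opened chain carrying a bulky substituent, making it a noncanonical substrate. APE1 has different requirements for several such activities. Its incision next to damaged bases and its exonuclease activity are favoured by much lower magnesium, and the former also by mildly acidic pH, while 10 mM magnesium can suppress them with abasic cleavage remaining robust. The positive control could therefore work perfectly in a buffer that hides activity on the adduct.

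Whether this adduct behaves that way is unknown, and the peptide may simply block the active site. However, a negative result at 1 µM in this buffer would not distinguish those explanations. A weak positive would also be ambiguous, since an hour with excess enzyme could capture sites released by slow reversal.

The first experiment should therefore be a magnesium titration, for example 0.1, 0.5, 1, 2 and 10 mM, at pH 6.8 and 7.5, with a moderate enzyme concentration such as 10 nM and several time points. Each condition should include enzyme-free adduct, with a portion treated with mild alkali to reveal any regenerated abasic sites. The enzyme titration then belongs in the best buffer found, before any claim of resistance. Confidence in this order is high, although rescue of cleavage is only a plausible outcome.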